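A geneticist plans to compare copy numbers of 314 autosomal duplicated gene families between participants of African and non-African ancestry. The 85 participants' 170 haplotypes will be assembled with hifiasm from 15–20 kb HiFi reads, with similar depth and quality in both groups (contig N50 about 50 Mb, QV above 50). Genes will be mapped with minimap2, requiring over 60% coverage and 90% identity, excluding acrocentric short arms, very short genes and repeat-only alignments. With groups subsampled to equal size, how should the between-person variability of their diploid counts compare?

Duplicated genes are where an assembler is most likely to collapse copies or add false ones, and a high genome-wide QV does not itself guarantee correct copy number. However, HiFi reads of 15–20 kb are accurate enough to separate copies that differ at only a few sites per read. Errors should be concentrated in long, virtually identical arrays, and the acrocentric short arms, among the worst regions, are excluded.

To create or reverse a group difference across 314 families, the remaining errors would have to be both common and strongly biased by ancestry. Here both groups have the same read type, assembler, depth and quality, and assembly is de novo. The 90% identity threshold is also far looser than ordinary differences between human alleles. Occasional miscounts will add similar noise to both groups, which is unlikely to change their order.

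The comparison should therefore reflect population history. African populations retain more genetic diversity, including structural variation, whereas non-African populations lost some in the out-of-Africa bottleneck. Each diploid count sums two haplotypes, so a wider range of haplotype copy numbers produces more variation between people.

With equal sample sizes, the African-ancestry participants should show greater copy-number variability overall. The difference should be moderate and clearest when families are considered together, since some will be nearly invariant in both groups and others will vary more in the non-African group.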